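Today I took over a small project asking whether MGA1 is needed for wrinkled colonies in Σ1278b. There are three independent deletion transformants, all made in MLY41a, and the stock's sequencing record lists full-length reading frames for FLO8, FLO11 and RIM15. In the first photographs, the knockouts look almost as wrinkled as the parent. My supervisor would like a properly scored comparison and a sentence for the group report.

Is the parent a fair control here? The case that would worry me is a knockout made in MLY40α. That strain has the RIM15 nonsense allele 1216G>T, which does little alone but makes deleting MGA1 or TPK2 look far more damaging. These knockouts come from MLY41a, and our stock's RIM15 has been sequenced and is intact. That cause is absent, so the ordinary comparison with the parent is right. I have no allele to repair and no reason to set up a cross.

First, I'll confirm each deletion by PCR across both marker junctions and check that the coding region is gone, as I would for any inherited knockout.

Second, I'll streak the three transformants and their own MLY41a parent from the freezer. This automatically matches lineage, ploidy and mating type, so the slightly lower complexity of MATα colonies doesn't enter into it.

Third, I'll plate all four strains on one batch of yeast extract and peptone agar with 0.5% glucose. I'll use replicate plates, keep colony spacing similar, and incubate everything together.

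Fourth, I'll photograph several colonies of each strain on day six under the same lighting. A colleague can code the images, and I'll score them on a scale fixed beforehand, running from smooth to fully wrinkled.

Fifth, I'll decode the scores and compare each transformant with the parent, checking that the three agree. Because the scale is ordinal, I'll show the spread of scores alongside representative photographs.

A weak or undetectable change is what I would expect from mga1Δ with intact RIM15, and the gene's role in filamentous growth gives me no reason to insist on smooth colonies. If the scores bear out the first photographs, I'll write that deleting MGA1 has little effect on colony structure in MLY41a under these conditions.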